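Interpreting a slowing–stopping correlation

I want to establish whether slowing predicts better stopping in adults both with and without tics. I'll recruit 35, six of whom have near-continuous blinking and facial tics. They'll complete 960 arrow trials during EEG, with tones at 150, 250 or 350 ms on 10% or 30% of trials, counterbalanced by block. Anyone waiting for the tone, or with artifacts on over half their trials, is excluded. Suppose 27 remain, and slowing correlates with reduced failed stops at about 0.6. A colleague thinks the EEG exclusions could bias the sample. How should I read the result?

Let's start with who disappears between 35 and 27. Ordinarily, losing a few noisy EEG recordings would hardly affect a behavioural correlation, because electrode trouble has little to do with stopping. Here, though, six people blink and move their faces almost continuously. They are very likely to exceed the artifact limit, so we should expect them to account for most of the eight exclusions. That need not manufacture a correlation of 0.6 among the others, but it probably removes the entire tic group we wanted to describe.

Now let's draw the race between going and stopping. Our tones come at fixed delays, so a slower response gives the stop process more time to win. Someone who slows by 50 ms will fail less often even if their stopping speed is unchanged. We therefore expect a substantial correlation from timing alone, and excluding obvious waiters does not remove that relationship.

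So we should read the result as showing that slowing accompanies fewer failed stops in the retained adults, probably all or nearly all without tics. It establishes neither faster inhibition nor the same relationship in people with tics, and your colleague's concern holds. We should tabulate exclusions by group and restore everyone with valid button presses to the behavioural analysis, applying the artifact rule only to EEG. We can then plot the groups separately and estimate stop-signal reaction time by the integration method. Six people with tics will give only a descriptive picture, so a claim about both groups needs further recruitment.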